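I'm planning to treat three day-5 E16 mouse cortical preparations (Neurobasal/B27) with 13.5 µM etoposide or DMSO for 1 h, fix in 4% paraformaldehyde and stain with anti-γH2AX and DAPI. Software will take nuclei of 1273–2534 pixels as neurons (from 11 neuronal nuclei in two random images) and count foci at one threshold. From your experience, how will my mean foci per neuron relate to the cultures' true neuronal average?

Let's start with the size window. The range of 11 independent nuclei covers, on average, 10/12 of the population, so we lose roughly one neuron in six, probably from both ends. Large and small postmitotic neurons carry the same amount of DNA. Even if those excluded differed by 30% in foci, our mean would shift only about 5%.

Next we ask who else gets in. Glia and progenitors can overlap neurons in size, but should be a small minority in day-5 E16 cultures in Neurobasal/B27. If roughly 5% of accepted cells had three times the neuronal count, we would read 10% high. The proportional error could be larger in DMSO, where neurons have few foci.

Finally, does counting saturate? Twenty foci of roughly 0.3 µm² cover about a tenth of a 60 µm² nucleus. We would lose some to overlap, and more in heavily damaged cells, while staying well above control counts.

So we should expect a mean reasonably close to the neuronal average of resolvable foci, with a clear etoposide increase and some undercounting in crowded nuclei. The window itself gives no strong bias in a predictable direction. Keep the pixel scale fixed, and use a MAP2 co-stain if you want to measure its accuracy.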